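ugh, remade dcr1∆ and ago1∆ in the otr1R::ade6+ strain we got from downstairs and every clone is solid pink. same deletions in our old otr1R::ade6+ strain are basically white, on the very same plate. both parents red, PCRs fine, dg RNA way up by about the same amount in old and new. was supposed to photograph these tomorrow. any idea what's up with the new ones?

My bet is that the downstairs strain has a different allele at the native ade6 locus, and your deletions are fine. The shared plate rules out media, the dg RNA says RNAi is equally broken, and uniform pink with both deletions points to something inherited from the parent.

1. Theirs is probably ade6-DN/N and yours ade6-M210. These mutants tend to be distinctly pink with DN/N and nearly white with M210, for the same loss of silencing. The shade varies between labs, so confirm the alleles. Reporter insertion site and orientation can also affect color. Ask for the full genotype and original strain number, then PCR the native locus and reporter junctions in both parents. DN/N gives a shorter product, whereas point alleles need sequencing.
2. If the alleles match, their reporter may retain more RNAi-independent silencing. Some H3K9 methylation survives at the repeats in dcr1∆ and ago1∆, and bulk dg RNA won't tell you what one insertion is doing. Deleting clr4 in both strains is the clean test, since the color difference should disappear if this is the cause.
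3. Their stock may have picked up a weak reporter mutation or a pigment modifier. In that case their clr4∆ should stay darker than yours despite matching alleles, and I'd sequence the reporter and backcross.

Today, I'd ask downstairs and run those PCRs. Also spot both sets on low-adenine and adenine-free plates, using fivefold dilutions from about 10,000 cells, for three to four days at 30 to 32 °C. Weaker growth without adenine would support a real shortfall in Ade6 activity, though equal growth won't exclude a small one.

Go ahead and take the photograph tomorrow, with each set beside its own parent and the backgrounds labeled, including the ade6 alleles once known. Red to pink is still a valid loss of silencing, and your RNA backs it up. Keep the plate out of the fridge beforehand, because cold storage deepens the pink. If the figure only needs one background, use the old set. For later experiments, build everything in that strain so the colors stay comparable.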